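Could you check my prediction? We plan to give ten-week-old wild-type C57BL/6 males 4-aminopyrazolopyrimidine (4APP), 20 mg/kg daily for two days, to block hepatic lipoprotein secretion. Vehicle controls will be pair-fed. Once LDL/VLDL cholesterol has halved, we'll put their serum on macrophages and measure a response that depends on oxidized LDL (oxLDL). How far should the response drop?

Reduced eating is the usual worry with a drug like this, but pair-feeding covers that. I'm more concerned that you measure a whole pool while your cells respond to a modified part of it. The two fall together only if the degree of modification holds steady, and a living animal needn't keep it so.

Your pool is LDL, and the modification is oxidation. On this regimen, oxidation per unit of LDL can nearly double, for unknown reasons. Half the LDL at twice the oxidation leaves oxLDL near 100% of vehicle. The evidence is limited, but I'd expect little or no drop, which you might mistake for a failed macrophage assay.

Cholesterol can confirm that 4APP acted, but not that oxLDL fell. Run a pilot, collecting plasma straight into EDTA and antioxidants. Blot equal volumes with E06, an antibody to oxidized phospholipids, beside native and oxidized LDL standards, and require a fall per mL beyond assay and vehicle variation. If there is none, reduce oxidation too, for example by comparing drug with vehicle in mice lacking the oxidase Nox2.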